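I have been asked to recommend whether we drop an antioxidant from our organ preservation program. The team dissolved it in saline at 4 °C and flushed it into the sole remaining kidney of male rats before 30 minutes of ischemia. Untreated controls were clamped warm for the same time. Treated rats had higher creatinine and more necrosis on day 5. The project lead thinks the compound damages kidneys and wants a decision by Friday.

I cannot blame the compound yet, because its vehicle could produce this whole pattern. I would instinctively expect chilled, washed kidneys to have an advantage. But a warm half-hour clamp is mild, and cold saline can make injury both worse and longer-lasting. Moving to 15 °C probably would not fix that.

What I need most is the same flush with and without the antioxidant. I will use histidine-tryptophan-ketoglutarate preservation solution at 4 °C, after checking compatibility, because it causes less flush injury. I will also include saline alone, sham, clamp-only and unflushed vessel-repair groups, matching ischemic times. Other labs have had mixed results, so the saline group is my check that this happens here.

A pilot will give me the day 1 creatinine difference d and standard deviation s. I need roughly 16(s/d)² + 1 rats per group, plus losses, testing two-sided. I will follow creatinine and urea from baseline through days 1, 3 and 5, emphasizing late histology.

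On Friday I will recommend keeping the compound until it has been compared with its own vehicle.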